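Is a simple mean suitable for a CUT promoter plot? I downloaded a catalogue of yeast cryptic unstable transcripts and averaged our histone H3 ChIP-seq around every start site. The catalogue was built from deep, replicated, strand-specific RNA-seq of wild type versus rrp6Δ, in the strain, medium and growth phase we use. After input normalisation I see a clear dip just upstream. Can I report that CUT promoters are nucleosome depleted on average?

Yes, you can. A borrowed catalogue needs retesting when it comes from less sensitive measurements or different conditions, because entries that are not stabilised in rrp6Δ may then supply a feature the true members lack. In that case you would plot confirmed and unconfirmed entries separately. Your catalogue already rests on sensitive sequencing of the defining response in matching cells, so that work is unnecessary. Keep all the entries, show the strand-oriented mean in an unscaled 500 bp window with coding genes for reference, and report the promoter depletion.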